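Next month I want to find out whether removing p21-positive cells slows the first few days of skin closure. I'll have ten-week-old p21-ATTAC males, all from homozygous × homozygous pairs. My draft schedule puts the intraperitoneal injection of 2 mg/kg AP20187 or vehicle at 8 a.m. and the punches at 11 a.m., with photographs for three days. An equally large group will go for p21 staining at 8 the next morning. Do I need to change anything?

I should run it as written. I'd worry about a misleading null with heterozygotes or a day 3 injection, since neither gives a significant delay with a single dose in young males of this line. But my pairs produce only homozygotes, and I'm injecting three hours before wounding, which is the combination that delays early closure. Labs don't all get the same result, so I'll check mine using the dermal counts and photographs already scheduled. There's nothing to rebreed or retime. I'll book the room.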